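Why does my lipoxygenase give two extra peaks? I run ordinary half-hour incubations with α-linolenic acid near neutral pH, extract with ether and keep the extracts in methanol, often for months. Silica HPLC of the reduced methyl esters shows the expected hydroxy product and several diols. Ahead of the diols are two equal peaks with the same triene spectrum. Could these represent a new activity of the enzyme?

They probably formed in your storage vial. It is easy to dismiss an epoxide because leukotriene A4 lasts only seconds in buffer, but its analogues can be much longer-lived. The 15,16-epoxytriene from α-linolenic acid seems able to persist through your sort of incubation and extraction. Standing in methanol then gradually opens it to two 9-methoxy-16-hydroxy diastereomers in a 1:1 ratio.

UV cannot distinguish these from diols, so collect both peaks and run GC/MS on their trimethylsilyl derivatives. The calculated molecular mass is 410 for a derivatized methoxy adduct and 468 for a diol. Hydrogenate a portion too. The predicted C9 fragment is then m/z 201, whereas a 9,16-diol gives 259.

Next, repeat the incubation. Analyze some extract at once, and divide the rest between methanol and dry acetonitrile, under argon at −80°C. If the pair accumulates in methanol and stays absent from acetonitrile, that indicates epoxide survived your workup, and you should report the peaks as artifacts derived from it. Do run this control, because the evidence for survival is indirect and the reaction rate in a freezer is unknown.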